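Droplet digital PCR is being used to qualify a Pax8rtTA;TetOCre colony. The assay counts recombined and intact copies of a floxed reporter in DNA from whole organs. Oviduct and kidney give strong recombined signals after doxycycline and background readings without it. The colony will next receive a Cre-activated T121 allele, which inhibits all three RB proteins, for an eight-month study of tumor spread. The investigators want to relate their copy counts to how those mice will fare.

Most people would divide the untreated oviduct signal by the treated one and call the driver tight. Following the copies back to their cells shows why that ratio is insufficient.

Let p be the fraction of an organ's epithelium recombined without drug, and f the epithelial share of its cells. If only epithelium recombines, the recombined share of reporter copies is

R = f × p.

Each organ has its own p, because the Cre transgene can be active independently of the intended promoter. In this line, p is near zero in oviduct but positive in thymus. Thymocytes make f tiny, however, so even whole-thymus DNA can look almost clean.

Recombination is inherited. If the mutation adds a growth rate g, the epithelium's size relative to normal is roughly

S(t) = (1 − p) + p × exp(g × t).

This simplified model shows that g, sitting in the exponent, can outweigh a small p. A reporter has g = 0, so the organ looks normal. RB family inhibition makes g positive in thymic epithelium through E2F and Foxn1, and overgrowth can fatally restrict breathing in roughly two months. Doxycycline dose appears nowhere, so reducing it achieves nothing.

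The procedure follows from these terms.

1. Sample wherever p or g could be positive: thymus, oviduct and ovary first, then uterus and kidney.
2. Compare about six never-treated reporter mice with six of equal age given 2 mg/mL doxycycline in water for two weeks. Untreated thymus is indispensable.
3. Remove f by assaying sorted EpCAM-positive, CD45-negative cells, or count labeled over total keratin-positive cells in sections.
4. Report p separately by tissue. The leak is sparsely documented, so use locally measured values.
5. If thymic p is positive, test g by piloting T121 mice with and without drug. Track breathing, thymus weight and histology against Cre-negative littermates through eight months, with humane endpoints.
6. If overgrowth appears, shorten the study, validate another driver, or transplant organoids recombined in culture.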